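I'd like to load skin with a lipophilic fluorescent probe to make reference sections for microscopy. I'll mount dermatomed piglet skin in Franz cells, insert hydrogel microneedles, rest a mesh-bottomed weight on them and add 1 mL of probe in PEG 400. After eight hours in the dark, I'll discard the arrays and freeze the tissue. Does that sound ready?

One step concerns me: you immerse a loosely held part and never check where it ends up. Liquid can separate things that seemed well joined during preparation. Some layered filter coatings, for example, drift off their supports in storage water, probably because contact was never close enough, leaving less coverage than their maker believes.

You could likewise have fewer needles in the skin than you think. This hydrogel barely swells in PEG 400 and relies on tissue water. Under a loose weight it can come out before swelling and deliver nothing. You would get dim sections, perhaps with convincing puncture marks, and suspect the probe or microscope.

Swap the weight for a rigid open grid. Place a steel spacer around the array, starting at 0.5 mm thick, so that the gel can expand. Insert for 30 seconds, lay the grid over it, and clamp the donor chamber down before adding any probe. Look at each array before discarding it, and use as references only skin in which the needles were swollen and still embedded.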